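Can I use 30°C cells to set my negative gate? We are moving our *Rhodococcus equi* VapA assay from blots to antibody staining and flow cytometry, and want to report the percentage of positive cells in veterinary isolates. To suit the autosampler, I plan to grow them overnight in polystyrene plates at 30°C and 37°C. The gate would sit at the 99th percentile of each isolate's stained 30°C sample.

Yes, provided those cells are grown in glass. Polystyrene and other plastics can trigger VapA production despite the low temperature. Your gate would then move up with the expressing cells, and true positives would be scored as negative.

Keep the starters and both temperature groups in loosely capped glass tubes, using brain heart infusion near pH 7. Sample at a common growth phase, make sure the pH has held, and transfer to plates only for prompt fixation and staining. An immunoblot of the 30°C glass culture should show no VapA.

If growing in plates is essential, qualify them first. Split glass-grown starters between glass and several plates from each lot at 30°C, matching fill and shaking as closely as possible. Set the gate on glass, then compare both median fluorescence and percentage positive. Use only lots that differ by no more than your replicates do, and note their numbers. Switching to polypropylene is no shortcut, and even a reorder needs checking.

Support for this comes from one laboratory's tubes, so your plates may or may not show it.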